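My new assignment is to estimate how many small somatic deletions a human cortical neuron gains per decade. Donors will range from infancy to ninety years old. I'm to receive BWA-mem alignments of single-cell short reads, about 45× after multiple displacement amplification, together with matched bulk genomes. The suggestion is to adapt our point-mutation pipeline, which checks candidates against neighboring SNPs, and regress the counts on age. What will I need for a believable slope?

The pipeline was built for point mutations, so one reference-looking read on the mutant haplotype vetoes a call. For phaseable inherited deletions in these genomes, that veto costs about 30%. My slope could suffer too, though I can't assume the same figure for somatic events. Letting one read through cuts the loss to around 15%, at the price of more spurious calls. I'll compare both settings on bulk-confirmed deletions in a few cells. Given a substantial gain, I'll relax the veto and hold each cell's estimated false discovery rate below 10% before regressing.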